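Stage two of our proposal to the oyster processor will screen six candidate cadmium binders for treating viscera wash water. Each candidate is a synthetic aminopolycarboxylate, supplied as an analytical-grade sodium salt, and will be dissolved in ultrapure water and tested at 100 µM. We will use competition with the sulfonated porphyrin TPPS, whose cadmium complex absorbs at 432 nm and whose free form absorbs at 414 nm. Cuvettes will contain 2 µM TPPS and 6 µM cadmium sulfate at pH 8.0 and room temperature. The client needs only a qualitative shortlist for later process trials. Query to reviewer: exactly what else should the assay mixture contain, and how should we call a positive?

Cadmium enters the cuvette at 6 µM and must remain available to both competitors. At pH 8.0, hydroxide precipitation is not a concern at this concentration, and the accompanying sulfate binds negligibly. Phosphate or carbonate buffer could precipitate the metal, while citrate or concentrated Tris would complex it. HEPES largely avoids these losses.

The candidate arrives next, in roughly seventeenfold excess over cadmium. Aminopolycarboxylate salts can shift pH, and porphyrin metalation is sensitive to this because it releases two protons, but 10 mM buffer comfortably absorbs a 100 µM addition. Analytical-grade salts in ultrapure water should bring too little zinc or copper to occupy the porphyrin, and ordinary aminopolycarboxylates do not absorb appreciably near either peak. No masking agent or cleanup is required.

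TPPS then takes up whatever cadmium remains accessible. Adding it last avoids waiting for a preformed complex to dissociate, and the binder-free control shows when metalation has finished. Since cadmium exceeds TPPS threefold, a candidate must sequester most of the metal to suppress the complex strongly, which is a suitable demand for a shortlist. Unmetalated TPPS remains soluble and in its free-base form at this pH, so real competition lowers absorbance at 432 nm while raising it at 414 nm. Dye loss would lower both.

Wash water will contain competing metals, but performance in that matrix belongs to the process trials. All six candidates may pass here, which would be a legitimate qualitative result.

Add only 10 mM HEPES, adjusted to pH 8.0 with NaOH. Mix cadmium with the candidate, add TPPS last, and read once the binder-free control is stable. Call a positive when absorbance at 432 nm falls at least halfway from that control toward a cadmium-free TPPS control, with a corresponding rise at 414 nm. Confidence is high that this identifies cadmium binders for the shortlist.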